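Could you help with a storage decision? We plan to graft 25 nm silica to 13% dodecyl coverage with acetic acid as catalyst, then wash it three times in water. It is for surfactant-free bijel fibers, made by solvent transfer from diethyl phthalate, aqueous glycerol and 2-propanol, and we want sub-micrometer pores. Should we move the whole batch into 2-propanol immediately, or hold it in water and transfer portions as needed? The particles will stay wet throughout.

Irreversible caking on drying is the usual fear with stored particles, but yours will never dry. I would think instead about the fact that your washing ends after a fixed count, with no measurement of what remains. A surface takes its charge from the liquid around it, and that state can persist into the next solvent. An early step can therefore set a variable that nobody meant to choose.

Here the early step is the acid-catalyzed grafting. Three washes leave the dispersion near pH 3, and particles transferred from there give pores around 10 µm. Moving everything at once would commit the whole batch to that result. You might expect weakly charged particles to reach the interface faster and jam finer domains, but in this system the more ionized ones give pores roughly ten times smaller. Nobody has established why.

So hold the batch in water, and use that stage to raise the pH before any transfer. Add 0.1 M NaOH to a portion until the meter reads 7–8, aiming for 8 at your coverage. Go slowly, because silica dissolves above pH 10. Centrifuge and redisperse twice in 2-propanol, finishing at 30–40 wt% solids, and cast with 16 wt% particles. Transfer the remainder the same way once confocal images show fine pores from the fiber's center to its edge.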